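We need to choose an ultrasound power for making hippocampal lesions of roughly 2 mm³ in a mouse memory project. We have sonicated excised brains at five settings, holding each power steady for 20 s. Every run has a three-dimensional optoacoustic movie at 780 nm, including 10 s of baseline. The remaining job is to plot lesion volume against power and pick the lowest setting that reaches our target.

Most people would first count the voxels exceeding some gain at switch-off. That can omit the most damaged tissue and favor the wrong power.

To see why, write S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. With steady absorption and baseline median B,

(S − B)/B = (Γ/Γ₀)(Φ/Φ₀) − 1.

Warming alone raises Γ, giving approximately A(1 − exp(−t/τ)). Coagulation adds scattering and probably lowers Φ, so the core can reverse course and end beneath its neighbors. Volume must therefore come from where the rise breaks off.

Heating follows the focal shape, so average normalized traces in 0.25 mm shells of r = √(x² + y² + (z/h)²), with z axial and h the axial-to-lateral width ratio. Exclude voxels that fall from the outset. Fit the exponential over sonication alone, accepting shells with an above-noise, interrupted rise and R² < 0.95. The outermost accepted shell's two radii give a range through V = (4/3)πhr³.

Plot those ranges against power, remembering that they can run low. Because laboratories disagree about this signature, verify the cutoff and chosen setting histologically.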